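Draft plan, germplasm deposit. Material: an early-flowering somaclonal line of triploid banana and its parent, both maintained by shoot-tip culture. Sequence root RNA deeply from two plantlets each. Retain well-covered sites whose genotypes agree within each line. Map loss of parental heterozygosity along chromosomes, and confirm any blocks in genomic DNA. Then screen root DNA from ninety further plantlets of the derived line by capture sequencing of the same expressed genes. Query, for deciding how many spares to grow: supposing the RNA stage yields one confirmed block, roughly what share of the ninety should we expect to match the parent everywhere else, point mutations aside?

The tempting expectation is that nearly all ninety will match, since a clonal line with one confirmed block looks like the product of a single past event. Allele-specific expression could mimic loss of heterozygosity, but DNA confirmation removes that concern. Deep coverage limits miscalling of triploid genotypes, and capturing the same genes keeps the surveyed regions comparable.

The agreement filter, however, removes more than sequencing error. Any real block lost in only one of the two derived plantlets produces discordant genotypes and is discarded. What survives is the change they share. A stable line and a line that keeps losing different chromosome segments could therefore both yield exactly one block. The ninety would then be examined individually, exposing the variation that the first stage erased.

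Continuing change is credible here. Shoot-tip culture is gentler than callus regeneration, but banana still produces somaclonal variants under it, and multicellular meristems can carry mixed lineages that sort out during subculture. Triploidy buffers segmental losses, and this line has already undergone at least one such change or recombination event. Roots also sample a limited cell lineage, so they may reveal changes absent from much of the shoot.

Even two plantlets with no additional blocks would be weak reassurance, since that would happen a quarter of the time if only half the line were clean. After filtering, even that evidence is missing.

No dependable share follows from the single block, and it could well be a minority rather than nearly all. The blind spot is certain, whereas the degree of instability is unknown. Before fixing the number of spares, reanalyse each plantlet separately with discordant sites restored, looking for contiguous runs of allele loss, and capture sequence about twenty of the ninety first. Size the spares from the matching fraction in that batch.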